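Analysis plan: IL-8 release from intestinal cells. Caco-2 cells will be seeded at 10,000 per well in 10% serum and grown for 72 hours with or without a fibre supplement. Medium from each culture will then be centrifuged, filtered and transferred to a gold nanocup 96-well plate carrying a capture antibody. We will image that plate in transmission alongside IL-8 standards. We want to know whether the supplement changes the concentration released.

We will use the usual analysis: subtract matched medium blanks, fit the standard curve and compare concentrations across independent cultures.

When cells themselves are sensed, poor attachment to bare gold weakens the signal, and 100 µg/mL polyethyleneimine with 20,000 cells per well can help. Results between laboratories are mixed, so anyone doing that should check against bare wells. Here only filtered medium reaches the sensor, and the signal comes from protein binding to antibody. Cell adhesion to gold plays no part, so the surface and seeding stay as planned.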